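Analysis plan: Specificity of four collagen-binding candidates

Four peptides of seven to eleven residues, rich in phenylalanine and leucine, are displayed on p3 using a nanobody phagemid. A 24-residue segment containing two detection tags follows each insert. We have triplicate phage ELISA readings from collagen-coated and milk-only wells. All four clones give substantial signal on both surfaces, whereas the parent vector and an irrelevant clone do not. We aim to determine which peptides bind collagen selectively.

No peptide will be classified as nonspecific from the existing readings. Hydrophobic inserts can acquire background in combination with a long tagged linker, and our controls establish only that the vector is not sticky alone.

The primary comparison will change the linker while holding each peptide constant. Inverse PCR will replace the tagged segment and amber codon with three alanines. After sequence verification, both versions and both peptide-free vectors will be matched for virion concentration, serially diluted on collagen and milk-only wells, and detected with anti-phage antibody. We will plot the two surfaces separately so that changes in background remain visible.

A peptide will advance if shortening lowers background and preserves collagen binding. Persistent background will prompt tests on plastic and blocker components. Only loss of collagen binding will justify a longer spacer. Advancing candidates will be checked as synthetic peptides.

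Three alanines is a starting choice with limited supporting evidence. Because the deletion alters length, tags and the amber codon together, we will not attribute any improvement to length alone.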